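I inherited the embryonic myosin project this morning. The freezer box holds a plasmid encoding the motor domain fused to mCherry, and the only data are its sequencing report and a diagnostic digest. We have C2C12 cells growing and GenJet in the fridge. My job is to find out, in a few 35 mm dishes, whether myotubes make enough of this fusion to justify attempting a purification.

Everything depends on these cells fusing. The supplier would have me trypsinize them and transfect in suspension, but that leaves many rounded and gives little protein. Waiting for mature myotubes fails too. I should therefore transfect an undisturbed myoblast layer and differentiate it that afternoon.

If I plate 300,000 per dish on Monday evening, they should be about 95% confluent on Wednesday morning. I'll give 2 µg DNA and 8 µL GenJet 15 minutes at room temperature in 200 µL serum-free DMEM. That volume barely covers a dish, so I'll swap the growth medium for a separate 200 µL serum-free DMEM before adding the mixture dropwise. Next come 20 minutes at 37°C, then 2 mL warm growth medium for 3.5 hours. That interval works, though it isn't a proven optimum.

After a PBS rinse, I'll switch to differentiation medium with 2% horse serum and 1 µM insulin, renewed daily. I'll look for long red myotubes and blot on day 7, with spare dishes on neighboring days because this construct is new.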